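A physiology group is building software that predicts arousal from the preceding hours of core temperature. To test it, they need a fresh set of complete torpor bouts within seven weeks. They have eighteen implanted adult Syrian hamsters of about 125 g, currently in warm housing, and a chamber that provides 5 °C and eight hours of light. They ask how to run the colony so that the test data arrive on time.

Most people would chill the hamsters and feed them freely. However, usable bouts ≈ (days available − onset day) ÷ cycle length, and generous feeding puts onset near day 90, leaving none. Scarcity moves it to about day 31, leaving roughly eighteen recording days.

Each bout must also end in rewarming, which apparently depends on acclimation. So house singly in the chamber, normally fed, for three weeks, targeting 115–135 g. With approval and daily breathing checks, withdraw hoards and give successive daily rations of 10, 5 and thereafter 3 g. Confirm onset locally, because these timings reflect one laboratory.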